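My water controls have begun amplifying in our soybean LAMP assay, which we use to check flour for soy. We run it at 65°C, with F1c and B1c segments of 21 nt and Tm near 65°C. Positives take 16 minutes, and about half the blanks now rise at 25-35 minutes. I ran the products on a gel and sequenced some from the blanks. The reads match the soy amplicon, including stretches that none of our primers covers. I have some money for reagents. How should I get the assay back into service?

Treat this as contamination and keep your primer design. When inner primers generate products by themselves, shortening both F1c and B1c to about 12-17 nt is worth screening. Your blanks, however, contain soy sequence that no primer could have supplied. Real template entered those tubes, and any working primer set would amplify it. Earlier LAMP product is the likeliest source, although flour dust or positive control DNA could also be responsible.

1. Pause reporting, and flag the positive results obtained since your last run with reliably clean controls.

2. Discard opened water, master mix and working primer dilutions. Spend your money on replacements, reordering the same sequences if the stocks may have been exposed.

3. Clean benches, racks and compatible equipment with freshly diluted 10% household bleach. Allow about ten minutes of contact, then wipe with water. Follow the manufacturer's instructions for pipettes.

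4. Separate reagent preparation, flour handling and amplification. Give each area its own coat, pipettes and filter tips, and move only from the clean area toward the product area.

5. Keep finished tubes closed. If you need another gel, run it in a different room with equipment that never returns to the setup bench.

6. Run about 20 water controls with the fresh reagents. Close half in the reagent area and handle the rest at the sample bench. Include extraction blanks, and add the positive control last. The pattern of any failures will help locate the source.

7. Resume when all blanks stay negative and a low-level positive appears at its usual time. Then retest the flagged flours from new extractions.

If carryover returns, consider a compatible mix containing dUTP and heat-labile uracil-DNA glycosylase. It protects against future uracil-containing products, but it will not remove existing ordinary amplicon or soy dust, so the cleanup is still necessary.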